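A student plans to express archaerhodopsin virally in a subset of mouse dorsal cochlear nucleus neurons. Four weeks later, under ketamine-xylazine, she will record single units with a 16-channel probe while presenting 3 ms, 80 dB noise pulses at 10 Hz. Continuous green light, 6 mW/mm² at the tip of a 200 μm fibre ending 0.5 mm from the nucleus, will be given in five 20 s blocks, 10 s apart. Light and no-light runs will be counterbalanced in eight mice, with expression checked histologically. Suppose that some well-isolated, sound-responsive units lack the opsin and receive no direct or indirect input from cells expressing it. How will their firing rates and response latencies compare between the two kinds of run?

With the opsin and its network effects excluded for these units, what matters is whatever else separates a light run from a dark one. The obvious candidate is heat. Warming speeds channel kinetics and synaptic transmission, and counterbalancing would not cancel it, because it always accompanies the light. However, a 200 μm fibre has a tip area of about 0.031 mm², so 6 mW/mm² amounts to only 0.19 mW. Continuous green light warms brain by very roughly 0.1 to 0.3°C per milliwatt near the tip, which here means a few hundredths of a degree, and less half a millimetre away. Even with a Q10 of 2 to 3, rates would move by under about 1% and latencies by a few tens of microseconds at most. The blocks won't build up much more heat, since conduction and blood flow bring the temperature near a plateau. She would need something like ten times the power or more before this became a concern.

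Light striking the probe can also produce photoelectric artefacts, which again occur in only one condition. With weak, steady illumination these should be mainly slow offsets that are filtered out, plus brief transients at switching. They are not locked to each noise pulse, and excluding the block edges should keep them out of well-isolated units.

Finally, adaptation to the 10 Hz train and drifting anaesthetic depth can both alter firing. These do largely cancel with counterbalanced order, provided she compares matching time windows in the two kinds of run.

I would therefore expect these units to show essentially the same firing rates and response latencies with and without light, differing only by ordinary run-to-run variation with no consistent direction. At this power the illumination itself should have no detectable effect, and the comparison is sound as planned.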